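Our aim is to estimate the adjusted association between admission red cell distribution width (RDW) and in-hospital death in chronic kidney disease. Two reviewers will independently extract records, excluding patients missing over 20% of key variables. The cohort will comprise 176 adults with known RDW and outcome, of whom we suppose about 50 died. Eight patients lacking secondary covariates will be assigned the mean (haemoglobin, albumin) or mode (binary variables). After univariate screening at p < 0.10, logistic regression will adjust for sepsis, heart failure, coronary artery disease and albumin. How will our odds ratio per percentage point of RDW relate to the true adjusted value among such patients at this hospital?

I want to follow what each step does to the data besides its intended job. Duplicate extraction should only reduce errors, but filling gaps with a mean or mode also weakens a covariate's link to RDW and death. A patient with very low albumin who is assigned the average is incompletely adjusted, leaving RDW to absorb some of that risk. To matter, though, this would have to affect a substantial share of the cohort. Here it affects at most 8 of 176, or 4.5%, and haemoglobin is not in the final model. I would expect only roughly that fraction of the confounding to leak back, perhaps 0.01 on the odds ratio.

Excluding incomplete records could also remove people who died before their tests were finished. That would distort the slope if exclusions were common and depended jointly on RDW and death, whereas selection on death alone mainly shifts the intercept. Since RDW comes with the routine admission blood count, I see no particular reason to expect much distortion.

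Then I consider the screening and fitting. Fifty deaths for five predictors gives ten events each, at which logistic regression tends to exaggerate coefficients slightly, by roughly 5%. A true odds ratio of 1.40 might average about 1.42. Screening at p < 0.10 would add appreciable inflation if RDW only just qualified, but little if its association is clear. Both effects are likely to be small beside sampling error. Assuming an RDW standard deviation near two points, I estimate a 95% interval extending roughly a factor of 1.2 either way.

I therefore expect your odds ratio to be an approximately unbiased estimate of the true value, adjusted for those four covariates, among such patients at this hospital. It may lie marginally further from 1, but chance will dominate the difference, and the confidence interval should describe that uncertainty reasonably well.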